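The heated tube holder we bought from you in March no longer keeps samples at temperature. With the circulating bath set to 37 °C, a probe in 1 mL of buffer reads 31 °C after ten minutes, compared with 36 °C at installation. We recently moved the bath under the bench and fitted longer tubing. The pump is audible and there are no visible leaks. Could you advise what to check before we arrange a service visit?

The likeliest cause is the new tubing arrangement, through reduced flow or heat loss on the way to the holder. An audible pump may still be moving very little water. Please check the following in order:

1. Confirm with your probe that the bath is at 37 °C, and top it up, since longer tubing holds more water.

2. Look for kinks, pinched sections, closed valves and partly seated connectors. The new tubing should be at least the original bore.

3. Clear trapped air by running the pump with the holder lowered to bath level, tilting it gently.

4. Check for a steady return stream. If it trickles, increase the pump speed if adjustable, and check that its rated head covers the lift.

5. If flow is good, shorten the tubing where possible and insulate it with foam sleeves.

The quickest overall test is to put the bath back on the bench with the original tubing and repeat your measurement with the same tube type and probe depth. A reading of 36 °C clears the holder. Once flow is restored, you can offset a stable shortfall of a degree or so at the bath.

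If it still reads low in the original arrangement, the holder may have a blocked channel. Please send us the serial number and your readings so we can arrange a visit.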